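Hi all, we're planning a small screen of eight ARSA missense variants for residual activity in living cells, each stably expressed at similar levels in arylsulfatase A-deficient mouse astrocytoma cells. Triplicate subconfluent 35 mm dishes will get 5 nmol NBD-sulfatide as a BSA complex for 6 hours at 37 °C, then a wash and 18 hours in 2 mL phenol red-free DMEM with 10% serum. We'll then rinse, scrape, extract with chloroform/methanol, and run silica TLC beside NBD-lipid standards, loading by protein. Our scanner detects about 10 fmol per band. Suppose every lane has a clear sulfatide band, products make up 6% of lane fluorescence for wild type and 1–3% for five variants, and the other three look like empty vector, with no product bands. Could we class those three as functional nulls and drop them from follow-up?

A missing band tells me that too little fluorescent product remained in the scraped cells to detect. I need to know whether that means none was made. Expression is similar, so unequal production is an unlikely explanation, and clear sulfatide bands show that substrate reached every culture, although not necessarily its lysosomes. The blank empty vector lane argues against background hydrolysis.

Is the scanner limiting? Wild type gives only 6% product, so a variant with 5% of that activity would give about 0.3%, assuming proportionality. That would be visible with a little over 3 pmol in the lane if the product formed one band. This is a tiny share of the 5 nmol supplied, so sensitivity could be ample, but a clear sulfatide band alone doesn't establish it. A few percent of normal ARSA activity can matter clinically.

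Then I come to the 18 hours in 10% serum. Short-chain NBD lipids transfer readily to albumin and lipoproteins, so NBD-galactosylceramide and its downstream products can leave the cells and be discarded with the medium. The 6% may therefore represent only a fraction of wild-type turnover. Even proportional losses could push a weak variant below detection while leaving stronger ones visible, and neither protein loading nor empty vector would expose that. I can't tell how much escapes, but the chase conditions favour it.

I am confident that these data would not establish nulls, even though the three may prove inactive. I would keep them and repeat the assay beside wild type and empty vector, extracting the chase medium as well as the cells and summing the products. I would also run a dilution series of the wild-type extracts, so that any remaining blank becomes a stated upper limit on activity.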